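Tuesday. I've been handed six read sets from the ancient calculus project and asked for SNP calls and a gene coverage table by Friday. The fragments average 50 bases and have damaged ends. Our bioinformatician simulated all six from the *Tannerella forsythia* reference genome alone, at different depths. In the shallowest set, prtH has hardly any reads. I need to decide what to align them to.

With real calculus, I would assemble first and check average nucleotide identity before trusting any reference. *Candidatus* Tannerella abscondita often turns up there, maps to *T. forsythia*, and lacks prtH and forsylisin, so it can pass for a forerunner that later became virulent.

These reads all came from one known genome, though, so no sister species can be among them. I'll align to that reference, allow for end damage, call SNPs and tabulate coverage as usual. Low depth is the natural explanation for the sparse prtH reads, and I'll report it that way.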